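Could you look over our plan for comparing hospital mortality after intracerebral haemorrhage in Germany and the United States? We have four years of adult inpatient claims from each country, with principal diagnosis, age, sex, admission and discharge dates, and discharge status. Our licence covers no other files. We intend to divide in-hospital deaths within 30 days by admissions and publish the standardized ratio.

Start by finding out how each country bills a patient who dies soon after arrival. Germany normally records an inpatient stay, but an American emergency department death may become an outpatient claim. Matching diagnoses can then make Germany look worse simply because its files contain these patients.

Tabulate deaths by length of stay. A much smaller American share on day zero would suggest missing deaths.

Since you cannot add emergency deaths, remove every same-day stay in both countries, whether the patient lived or died. Calculate (D − D0)/(N − N0), where D and N are your original deaths and cases, and D0 and N0 are those with identical admission and discharge dates. Use the dates, because length-of-stay fields sometimes round zero up to one. Keep transfer rules fixed, standardize by age and sex, and publish this ratio beside your planned one.

Support for this correction comes only from myocardial infarction, so check it against restored emergency deaths if you can obtain them. Exclusion also understates absolute mortality and discards deaths that may reflect early care.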